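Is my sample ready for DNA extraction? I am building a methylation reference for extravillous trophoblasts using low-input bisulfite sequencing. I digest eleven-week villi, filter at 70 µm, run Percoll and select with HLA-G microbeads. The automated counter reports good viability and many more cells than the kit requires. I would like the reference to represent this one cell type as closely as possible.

Put it under a microscope first. HLA-G selection from villi also brings along pieces of syncytiotrophoblast, which stain weakly for the antigen and can get past both filtering and Percoll. A counter may ignore a piece or call it one cell, yet it holds roughly 5–15 nuclei. Your reference would blend two methylomes, with each fragment contributing many genomes.

Chill the eluate, add Hoechst to a sample, and classify a few hundred objects using fluorescence and bright field. You want the small cells with one nucleus. The large bodies with many nuclei in continuous cytoplasm are the contaminant.

Since you need little input, make a thin layer of suspension in a dish and aspirate the small cells with a micropipette. Check the collected pool again, stain a portion for HLA-G and hCGβ, then wash and extract. Repeating the bead step could simply recover the same fragments.

This carryover has not been widely characterised and probably shifts with digestion conditions, so record the fragment count for each donor.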